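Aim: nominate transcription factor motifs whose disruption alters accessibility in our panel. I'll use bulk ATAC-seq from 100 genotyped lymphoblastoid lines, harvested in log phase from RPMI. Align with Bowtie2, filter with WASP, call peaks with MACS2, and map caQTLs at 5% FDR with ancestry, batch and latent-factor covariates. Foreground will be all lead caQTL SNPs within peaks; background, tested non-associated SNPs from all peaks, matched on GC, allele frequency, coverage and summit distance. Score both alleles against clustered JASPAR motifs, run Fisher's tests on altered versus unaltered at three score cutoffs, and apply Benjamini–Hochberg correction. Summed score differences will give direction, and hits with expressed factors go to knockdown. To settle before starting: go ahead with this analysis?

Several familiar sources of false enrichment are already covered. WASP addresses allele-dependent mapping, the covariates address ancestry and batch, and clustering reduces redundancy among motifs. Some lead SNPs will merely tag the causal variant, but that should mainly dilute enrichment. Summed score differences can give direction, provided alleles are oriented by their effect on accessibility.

Is it reasonable to pool all peaks into one test? That goes wrong when the sample is a tissue containing several cell types. A factor active in only one of them affects a small share of peaks, and its signal is diluted by unrelated caQTLs and inert motif matches elsewhere. Here every sample is a lymphoblastoid line harvested in log phase, so the peaks come from essentially one cell type with a shared set of factors. Splitting them would mostly reduce counts and add tests.

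Foreground and background could also differ in the kinds of peaks they occupy, such as enhancers versus promoters. Matching on GC, coverage and summit distance should absorb much of that, and the test asks whether the alleles change a motif, which is more specific than asking whether the peak contains one. Three cutoffs will show whether a hit depends on the threshold. Some uncertainty about causality and which family member binds will remain, but the aim is nomination, with knockdown to follow.

Go ahead with the pooled, matched analysis as planned, treating the hits as candidates for this cell type.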